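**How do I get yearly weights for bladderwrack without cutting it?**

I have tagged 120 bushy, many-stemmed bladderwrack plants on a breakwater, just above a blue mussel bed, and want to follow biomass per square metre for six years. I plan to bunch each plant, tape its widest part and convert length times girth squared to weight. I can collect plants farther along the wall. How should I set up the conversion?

**Best answer**

Take the girth just above the holdfast, and build your conversion on that.

The widest girth will probably fit collected plants better, but mussels can settle in your tagged ones and tie the fronds together with byssus threads. Your tape then encloses shells, and 10% more girth becomes 21% more weight once squared. Settlement varies, so you would record gains and losses that never happened. Picking the fronds apart tears off the tissue you are following.

1. Count everything on one holdfast as one plant. Record length L to the longest tip.
2. On plants over 10 cm, tape circumference c around all stems, 2–3 cm above the holdfast. Keep height and tension constant, since errors here also grow in the conversion. Note any mussels and leave them in place.
3. Record only length for plants of 2–10 cm, and just count smaller ones.
4. Measure about 200 plants outside your plots identically, then cut, clean and weigh them to get mass B.
5. Fit ln(B) = a + b ln(L × c), comparing it with versions using L × c² and length alone. Give small plants their own regression on ln(L). Test for different slopes before pooling sites.
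6. Predict each mass as exp(fitted value + s²/2), where s² is the residual variance on the log scale. Sum the masses and divide by plot area.

Expect a looser fit, and trust plot totals more than small changes in one plant.

This advice rests on limited field experience with knotted wrack, where inflation and breakage were not quantified. For bladderwrack, check that the size cutoffs suit your plants and that basal girth improves on length alone. Also tape some plants twice, and compare your totals with harvested quadrats nearby.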